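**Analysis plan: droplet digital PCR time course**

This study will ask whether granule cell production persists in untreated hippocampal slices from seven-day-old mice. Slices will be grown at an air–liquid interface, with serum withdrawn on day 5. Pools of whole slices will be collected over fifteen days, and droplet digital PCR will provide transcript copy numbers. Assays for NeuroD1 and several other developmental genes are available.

The primary outcome will be doublecortin copies per ribosomal protein S12 copy, relative to freshly cut day 0 slices, on days 3, 7 and 15. NeuroD1 is excluded because its whole-slice level by qPCR stays steady while granule cell production falls about tenfold. Droplets measure the same RNA, so we expect the same blind spot. Doublecortin understates the loss, and we will interpret only its direction. Attributing a decline to culture will require fresh age-matched tissue. Any later claim of a treatment effect will rest on counts of newly born cells.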